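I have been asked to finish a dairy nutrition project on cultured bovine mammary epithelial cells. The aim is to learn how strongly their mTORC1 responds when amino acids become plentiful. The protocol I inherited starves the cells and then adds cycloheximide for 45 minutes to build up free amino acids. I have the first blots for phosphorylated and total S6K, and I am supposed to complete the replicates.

Those 45 minutes without protein synthesis worry me. NPRL2, which helps GATOR1 keep mTORC1 quiet during starvation, has a half-life of roughly 15 minutes when tagged and overexpressed in human cells. I don't know the native bovine rate, but most could be gone, so I can't credit the phosphorylation solely to nutrients. I'll drop the drug, starve for 50 minutes, return normal amino acid levels for 10, and compare phospho-to-total S6K against mock-treated cells. Any dishes that still need cycloheximide will get an NPRL2 time course with a validated antibody.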